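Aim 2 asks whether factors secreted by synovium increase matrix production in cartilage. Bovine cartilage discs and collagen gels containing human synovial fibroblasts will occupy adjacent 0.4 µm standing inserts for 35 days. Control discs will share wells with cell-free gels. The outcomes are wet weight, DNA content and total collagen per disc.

Cell origin will be established before these outcomes are interpreted. Fibroblasts can colonize an adjacent insert in roughly three weeks, which could raise all three measurements without any response from the cartilage. Because this concern rests on qualitative imaging and findings differ among laboratories, the analyst must check whether it applies here.

1. Well floors, insert walls and discs will be inspected weekly. Extra wells will pair fibroblast gels with empty inserts. Cells there demonstrate crossover, but clean blanks will not clear the experimental wells.

2. Discs will be photographed before lifting or rinsing. Both membrane faces and the floor will be stained for nuclei.

3. As the deciding test, part of every disc, with its surface layer intact, will undergo human-specific PCR. Source gels and unexposed discs will serve as positive and negative controls.

4. We will report the fraction of wells with crossover and estimate effects with and without them.

5. Separate discs will receive filtered conditioned medium. A matching gain would support soluble signaling, although failure would not refute it.

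Wherever separation remains unverified, we will state that contact was not excluded.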